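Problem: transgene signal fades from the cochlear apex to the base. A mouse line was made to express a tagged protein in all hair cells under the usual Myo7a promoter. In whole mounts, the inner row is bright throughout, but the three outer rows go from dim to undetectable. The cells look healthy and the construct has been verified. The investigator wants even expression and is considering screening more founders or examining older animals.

Likely cause: the promoter is behaving normally. It represents just the canonical Myo7a isoform, whose native expression has this gradient. Outer hair cells at the base appear to make their MYO7A from a different transcription start. Because the pattern is intrinsic and persists at a month of age, more founders, insulators or waiting are unlikely to fix it.

Remedy: rebuild with a different promoter. List the cells, turns and age you need, then check candidates for alternative starts and for reporter evidence on the actual fragment. One conventional design places CAG before a floxed stop cassette, followed by the coding sequence and polyA, with Atoh1-Cre or Gfi1-Cre to activate it. Myo15-Cre, which starts near day 4, and prestin drivers may be too late for neonates.

Confirmation: the best replacement is not established, so test yours at the age you will use it. Hold imaging settings constant across apex, middle and base. In each, count positive inner and outer hair cells separately and divide tag intensity by MYO6 staining. Look for consistent signal in the basal outer rows.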